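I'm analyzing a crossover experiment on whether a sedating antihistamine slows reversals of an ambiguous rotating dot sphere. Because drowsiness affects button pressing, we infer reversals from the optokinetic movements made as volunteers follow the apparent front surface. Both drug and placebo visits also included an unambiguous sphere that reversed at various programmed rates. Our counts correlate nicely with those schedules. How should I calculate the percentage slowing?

Reversal counts taken from eye movements tend to run high at slow rates and low at fast rates, even with correlations around 0.9. Your raw percentage therefore probably understates any slowing. The likely explanation is a constant background of false detections combined with proportional misses.

Use your programmed trials to fit M = hT + f for each visit type, with M the detected rate and T the scheduled rate. If the fits agree, calculate

percentage slowing = 100 × [1 − (M_drug − f)/(M_placebo − f)].

The detection fraction h cancels, so estimating the background f matters most.

However, sedation may alter blinking, tracking loss and eye following itself. Inspect these, and if errors differ, calculate (M − f)/h with each condition's own coefficients before taking the ratio. Extra misses on the drug could otherwise mimic slowing. Don't attribute misses to fleeting percepts unless matching individual events shows that pattern.

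Bootstrap volunteers, keeping their visits paired and refitting each time, and present the uncorrected percentage alongside. This approach rests on sparse evidence from rivalry, so make sure it recovers programmed sphere rates withheld from fitting.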